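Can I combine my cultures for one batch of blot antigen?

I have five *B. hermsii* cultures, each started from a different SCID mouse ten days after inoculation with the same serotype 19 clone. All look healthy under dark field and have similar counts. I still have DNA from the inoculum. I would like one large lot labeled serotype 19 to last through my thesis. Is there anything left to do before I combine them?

Type each one first, because most are probably mixtures by now. Serotype switching needs no antibodies, so SCID hosts do not keep a clone uniform. Amplify the vmp expression locus, then digest and sequence it alongside your inoculum's amplicon. Additional bands after complete digestion, or double peaks, point to variants. Combine only cultures pure enough for your blots. Next time, collect sooner and culture briefly. Try day 3, but confirm it with a pilot time course, since the sparse evidence for that day comes from mice with normal immunity.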